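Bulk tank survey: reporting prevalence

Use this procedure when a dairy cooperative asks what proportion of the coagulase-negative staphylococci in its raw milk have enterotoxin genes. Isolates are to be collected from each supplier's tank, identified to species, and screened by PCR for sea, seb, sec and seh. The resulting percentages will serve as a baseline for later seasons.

The natural first move is to restreak positives, sequence their bands and count the matches. This inflates prevalence, because template at a thousandth of carrier abundance or far less can give faint, correct products, and some traces survive five colony passages.

1. Extract positives afresh and run duplicate qPCRs on 100 ng of DNA for the target and tufA. Because tufA is single-copy, it measures genome input.
2. Include a verified carrier to show what carriage looks like.
3. Include a noncarrier, an extraction blank and a no-template well to expose contamination. Clean up and rerun if they show target.
4. Check that tufA amplifies normally, so that failed reactions aren't scored as negatives.
5. Calculate target Ct minus tufA Ct, then subtract the carrier's value. This delay decides the call. Values near or below zero indicate carriers, while about ten or more, or no detectable target, indicates noncarriers.
6. Resolve intermediate values by testing several single colonies, since they fit neither class.

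Report prevalence as confirmed carriers divided by all isolates screened.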